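An assay undercounts whatever its reagent cannot get to. Antibodies applied to intact cultured T cells, for example, can show the receptor TIM-3 declining while its total amount rises, because older cultures keep much of it inside the cell. The measurement describes the exposed fraction, and is easily mistaken for the whole.

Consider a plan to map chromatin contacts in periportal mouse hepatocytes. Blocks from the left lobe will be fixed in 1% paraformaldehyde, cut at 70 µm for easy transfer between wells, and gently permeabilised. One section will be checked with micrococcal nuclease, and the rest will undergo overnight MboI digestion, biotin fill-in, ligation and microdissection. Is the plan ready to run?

Like the antibody, MboI is supplied from outside, and much of its target is covered, here by crosslinked tissue. Digestion will be poor, and the dissection effort will be spent on weak libraries. The check will not reveal this, since micrococcal nuclease digests sections too thick for MboI. Their difference in size may explain this, although that is untested.

A cell membrane can simply be permeabilised, but liver must also be cut to about 10 µm, a limit known from practice. Revise the plan to 8–10 µm vibratome sections, and obtain strength by fixing for 4 h at 17°C. Gentle permeabilisation is then unnecessary. After lysis, use 1.2% SDS at 65°C for 1 h and 1% Triton X-100 at 37°C for 15 min. Proceed once MboI itself shifts the DNA to a shorter smear.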